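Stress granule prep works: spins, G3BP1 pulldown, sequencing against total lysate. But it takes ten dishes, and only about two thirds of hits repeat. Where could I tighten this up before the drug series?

I would tighten the stress treatment and the reference sample first. Two thirds overlap is respectable for this prep, and much of the disagreement may be transcripts hovering around your cutoff. Plot log enrichment between replicates. If it correlates well, analyse three or four replicates together in DESeq2 or limma, with prep day in the model, instead of intersecting lists.

If strong hits also vary, standardise confluence (around 70 to 80%), time since feeding and stress duration, typically 0.5 mM arsenite for 60 minutes. Stagger the dishes so that each gets identical timing, harvest quickly and snap-freeze the pellets. Keep lysis, spins and washes fixed, and save a little from each step for a G3BP1 blot to locate losses.

Keep total lysate for every condition, since drugs will change expression, but add unstressed and IgG pulldowns to a pilot. G3BP1 binds RNA outside granules too, and these controls show which hits depend on stress. In human cells, qPCR for NORAD and AHNAK against GAPDH is a useful check before sequencing.

To reduce the dishes, split one pooled lysate into ten-, five- and two-dish equivalents, scale the beads accordingly, and use a low-input, rRNA-depleted library kit with UMIs. Take the smallest input that preserves enrichment and library complexity. More replicates at five dishes will usually beat fewer at ten.

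For the series, process vehicle and drugs together in each batch, and test whether the pulldown-to-input ratio changes with treatment. Add spike-in RNA to eluates in proportion to starting cell number, since ordinary normalisation can hide a global loss. Image a coverslip each time, because fewer granules can masquerade as altered contents. If material remains limiting, choose doses by imaging and smFISH, then sequence just one per drug.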